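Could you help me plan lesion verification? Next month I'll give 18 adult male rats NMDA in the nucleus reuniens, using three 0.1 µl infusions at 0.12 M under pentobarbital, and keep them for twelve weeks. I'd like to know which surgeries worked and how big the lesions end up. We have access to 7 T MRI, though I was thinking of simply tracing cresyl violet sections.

That would reveal failures twelve weeks late and give about half the volume you'd get with NeuN immunostaining. Take T2-weighted scans one hour after surgery. I'd bet on failure below 2.5 mm³ of brightness and success from roughly 6 mm³. Don't report those as lesion sizes, because they run about fivefold high, and unevenly. Labs' results don't all match, so first check some NMDA and vehicle rats at one and 24 hours, compare stains blind, and retest your cutoff. Then screen by scan and report summed NeuN-free areas times section spacing.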